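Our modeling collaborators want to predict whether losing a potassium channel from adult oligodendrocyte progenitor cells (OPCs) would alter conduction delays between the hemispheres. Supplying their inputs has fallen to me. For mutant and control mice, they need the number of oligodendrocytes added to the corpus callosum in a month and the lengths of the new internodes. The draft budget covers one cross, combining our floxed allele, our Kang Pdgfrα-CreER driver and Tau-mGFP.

I should budget for two cohorts: Rivers Pdgfrα-CreERT2 with Tau-mGFP for internodes, and Kang without that reporter for cell production. Kang behaves well with Rosa26-YFP, yet the drafted cross can turn the callosum broadly green, even on a single tamoxifen dose. I could not assign sheaths to new cells, and the predicted delays would be meaningless. Since that behavior is thinly documented, I will inspect my own Rivers pilot for isolated lineage cells at days 7 and 30, against vehicle and Cre-negative tissue.

Rivers also labels OPCs, so total GFP counts would overstate myelination. I will identify those by PDGFRα, check that their labeled fraction agrees between genotypes, and measure cells bearing internodes. Only about half of OPCs recombine, and green cells may retain the channel. The modelers therefore need an independent deletion estimate and a warning that length differences may be diluted.

The Kang cohort will drink EdU at 0.2 mg/mL for about 24 days, beginning on day 7. Provided nearly every OPC is labeled, EdU-positive, CC1-positive density will supply the production input and test the tracing result.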